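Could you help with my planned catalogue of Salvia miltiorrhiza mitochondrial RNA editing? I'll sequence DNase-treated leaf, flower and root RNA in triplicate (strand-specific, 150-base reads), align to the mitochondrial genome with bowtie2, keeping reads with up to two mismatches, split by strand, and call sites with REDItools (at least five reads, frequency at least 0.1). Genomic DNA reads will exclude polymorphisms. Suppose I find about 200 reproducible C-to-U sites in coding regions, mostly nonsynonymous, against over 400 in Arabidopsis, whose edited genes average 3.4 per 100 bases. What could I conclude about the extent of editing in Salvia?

Every edit counts as a mismatch against the genome. At the Arabidopsis density, a fully edited 150-base read would carry about five, well above your limit of two. Assuming random spacing, roughly 90% of such reads would be discarded. The survivors would favour sparsely edited regions and incompletely edited transcripts, hiding clustered sites and lowering measured frequencies. Replicates share this bias, so their agreement cannot exclude it.

Realign allowing seven to ten mismatches, or use C-to-T-tolerant alignment, and check whether coverage and site counts rise. Your 200 sites are probably real, but they are a minimum, likely a substantial undercount. You could not conclude that Salvia edits less than Arabidopsis.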